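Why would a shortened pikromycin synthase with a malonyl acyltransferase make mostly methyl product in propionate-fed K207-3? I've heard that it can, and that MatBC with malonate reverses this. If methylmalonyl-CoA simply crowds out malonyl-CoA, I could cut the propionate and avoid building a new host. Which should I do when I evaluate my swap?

The measured ratio is desmethyl output divided by methyl output, and each output depends on both precursor supply and the module's handling of that precursor. Raising malonyl-CoA increases desmethyl output, so its supply is limiting. That does not tell us why methyl product dominates. Excess methylmalonyl-CoA might outcompete it, or the module might prefer methylmalonyl units, and neither has been shown.

Cutting propionate bets on the first explanation, whereas supplementing helps under either and can shift the ratio over a hundredfold. So integrate matC and matB, feed 20 mM disodium malonate alongside 20 mM propionate, and judge your swap from those titres.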